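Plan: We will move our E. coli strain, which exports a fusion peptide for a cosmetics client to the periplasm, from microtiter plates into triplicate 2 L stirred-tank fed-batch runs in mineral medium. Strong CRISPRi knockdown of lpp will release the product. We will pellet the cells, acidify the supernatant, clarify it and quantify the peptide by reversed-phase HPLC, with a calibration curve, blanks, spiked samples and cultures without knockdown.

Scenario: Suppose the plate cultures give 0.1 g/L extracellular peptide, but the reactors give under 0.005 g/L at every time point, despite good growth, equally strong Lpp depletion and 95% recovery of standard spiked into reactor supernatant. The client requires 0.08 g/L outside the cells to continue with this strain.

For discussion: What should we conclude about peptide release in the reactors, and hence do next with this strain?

The reactors read at least twentyfold lower than the plates despite good growth and equal Lpp depletion. Before blaming release, we should ask whether our assay sees the peptide in the form in which cells release it. Lpp ties the outer membrane to the cell wall, and cells lacking it shed vesicles that can enclose periplasmic contents. Those would stay in the supernatant when we pellet the cells, but could be discarded with the precipitate after acidification. Our spike is free peptide, so its 95% recovery does not test that loss. Nor do the plates validate the reactor assay, since vesicle yield and stability may change with culture conditions.

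Release is therefore still undetermined, and we should keep the strain. We will heat untreated reactor supernatant in SDS sample buffer and quantify the intact band on a Tricine gel against purified standards, confirming its identity by immunoblot. A strong band would show that our HPLC workup misses product. We will compare the gel titer with 0.08 g/L, telling the client that any enclosed peptide will need extracting.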